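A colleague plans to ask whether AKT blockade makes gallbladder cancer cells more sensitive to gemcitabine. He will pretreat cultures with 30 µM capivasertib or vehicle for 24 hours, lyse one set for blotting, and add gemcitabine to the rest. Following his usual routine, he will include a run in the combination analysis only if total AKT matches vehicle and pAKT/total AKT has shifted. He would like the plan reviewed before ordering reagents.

The inclusion rule needs changing. At this dose and duration, capivasertib lowers the total AKT signal in gallbladder cancer cells, along with pS6, without significantly reducing viability. His rule could remove the runs with good blockade and leave him estimating gemcitabine sensitivity from those with poor blockade.

The ratio offers little protection. Although pAKT does rise under these conditions, pAKT/total AKT also rises whenever its denominator shrinks. Neither change measures the kinase's output, because capivasertib inhibits AKT even when it is phosphorylated.

He should revise the plan as follows.

1. Pilot the pretreatment alone against vehicle about three independent times, with a viability measurement each time.
2. Blot for total AKT, pAKT, pS6 and actin. Add pPRAS40, a direct substrate, since S6 is not controlled by AKT alone.
3. Express every target as its treated band/actin ratio divided by its vehicle band/actin ratio.
4. Use these values to fix numerical limits and the expected pAKT direction before seeing any combination results.
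5. As an initial rule, admit runs with even actin and reductions in both pS6 and pPRAS40. Treat a decrease in total AKT as acceptable but optional.

I would change my mind about that rule if the pilots repeatedly showed pS6 falling while pPRAS40 stayed level, since the pS6 drop could then be coming from another input. Substantial cell death from pretreatment alone would make me revisit the dose.

I would also describe the weaker band only as lower signal, since the antibody might recognize heavily phosphorylated AKT less well. Seeing the same decrease with a second antibody that binds away from the phosphorylation sites would persuade me that protein is being lost.

My recommendation is to delete the requirement for matching total AKT, run the pilots and select runs on downstream suppression.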